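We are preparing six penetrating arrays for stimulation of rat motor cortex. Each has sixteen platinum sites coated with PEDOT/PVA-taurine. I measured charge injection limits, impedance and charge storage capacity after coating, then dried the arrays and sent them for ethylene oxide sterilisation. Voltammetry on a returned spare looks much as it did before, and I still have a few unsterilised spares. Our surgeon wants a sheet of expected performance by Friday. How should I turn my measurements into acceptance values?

Pulse-test the sterilised arrays before writing that sheet. Drying and ethylene oxide are likely to have lowered the injection limit, so your original figures could permit too much charge. Your voltammetry cannot settle this, because storage capacity can initially survive while pulse performance falls.

Once aeration is complete, soak the arrays in buffered saline for 24 hours. Use previously measured spares from the same load if testing would compromise sterility. Apply charge-balanced biphasic pulses at your original phase width. Increase the current until the end-of-cathodic-phase voltage, less the immediate access voltage, is −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by geometric site area.

Average the sixteen sites on each array, and build the surgeon's values and tolerances from these new means. Divide each by its earlier mean to quantify the loss, since no established correction factor exists. The evidence is limited and does not separate drying from gas exposure, so also dry, rehydrate and retest your unsterilised spares. After implantation, check polarisation again at the working pulse width.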